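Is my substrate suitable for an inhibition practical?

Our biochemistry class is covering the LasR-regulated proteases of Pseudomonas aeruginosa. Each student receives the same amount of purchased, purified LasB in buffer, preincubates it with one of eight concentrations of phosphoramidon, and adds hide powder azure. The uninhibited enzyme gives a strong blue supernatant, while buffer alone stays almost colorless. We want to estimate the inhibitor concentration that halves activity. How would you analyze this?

Most people would plot the percentage of dye release remaining against log inhibitor concentration, and that is right for your practical.

Hide powder becomes unreliable when culture filtrates from different isolates are being classified for lasR-related protease loss. A deficient isolate can still digest it, possibly through other proteases, although that explanation is untested. Casein and elastin should decide those cases. Your tubes contain one purified enzyme, so there is no strain background or second protease to keep the signal up.

Choose an enzyme amount and incubation time within the linear range. Give every tube the same mass of powder, the same preincubation and the same shaking. Pellet the leftover substrate and measure the supernatant at 595 nm.

Calculate remaining activity as 100 × (sample − blank) / (uninhibited − blank). Pool the class replicates, fit a sigmoidal inhibition curve, and read off the IC50, making sure your concentrations bracket it. Have students quote the substrate and assay conditions alongside their value, since an IC50 depends on them.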